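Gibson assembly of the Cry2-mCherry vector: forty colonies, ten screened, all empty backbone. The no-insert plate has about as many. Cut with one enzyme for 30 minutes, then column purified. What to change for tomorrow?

Your background is almost certainly coming from the vector, since the no-insert plate has just as many colonies. Remake the backbone before screening any more.

- Uncut plasmid is the likeliest cause, because a column doesn't remove it and even a trace transforms well. Digest 1 to 2 µg in 50 µl with 10 to 20 units of enzyme for two to three hours. Run it on a 0.8% gel beside uncut plasmid and excise only the linear band.
- The cut vector may also be closing on itself. Add a second enzyme if there is a site that leaves your overlaps intact, or treat with a phosphatase before the gel.
- Poor assembly could be hiding behind that background. Check that the insert is one clean band and has 20 to 40 bp of overlap with each end of the vector as cut. If it was amplified from a plasmid with the same resistance, treat it with DpnI.

Assemble 50 to 100 ng of backbone with a two- to threefold molar excess of insert at 50 °C for an hour, then transform 2 µl into 50 µl of cells.

Alongside it, transform equal amounts of backbone alone, with and without assembly mix. Similar counts on both mean uncut plasmid survived, whereas colonies mainly with the mix mean it is reclosing. If all three plates are nearly bare, run the kit's positive control to test the mix and cells. Once the insert plate beats the controls severalfold, screen eight colonies by PCR across a junction.

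If the background persists, amplify the backbone from about 1 ng of plasmid with a high-fidelity polymerase, then treat with DpnI for an hour and purify it. If you already have suitable primers, I'd go straight to that tomorrow.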